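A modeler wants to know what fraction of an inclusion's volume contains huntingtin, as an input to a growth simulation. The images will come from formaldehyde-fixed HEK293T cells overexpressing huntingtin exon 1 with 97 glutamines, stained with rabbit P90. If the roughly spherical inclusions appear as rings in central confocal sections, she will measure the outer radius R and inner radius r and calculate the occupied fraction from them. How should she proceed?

A shell occupies the fraction f = 1 − (r/R)³. The image records bound antibody, however, so f is the stained fraction. It equals the occupied fraction only if the dark region lacks huntingtin.

That premise fails in fixed HEK293T cells at 39 and 72 glutamines, where mouse PHP9 fills inclusions that P90 merely outlines. If the same holds at 97, a ring with r = 0.8R would give about one half for an inclusion containing huntingtin throughout.

She therefore needs a second view of the center. She should co-stain one sample with P90 and PHP9, use species-specific secondaries and an untransfected control, and image both channels centrally. Where PHP9 fills the ring, the core is neither empty nor closed to all antibodies, and she should discard the empty-shell model.

"Can I count on PHP9 working with my construct?" she asks.

No, its behavior at 97 glutamines is unsettled, and that one sample is the check. If it gives rings too, or stains faintly, keep f out of the simulation and try another clone or epitope retrieval.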